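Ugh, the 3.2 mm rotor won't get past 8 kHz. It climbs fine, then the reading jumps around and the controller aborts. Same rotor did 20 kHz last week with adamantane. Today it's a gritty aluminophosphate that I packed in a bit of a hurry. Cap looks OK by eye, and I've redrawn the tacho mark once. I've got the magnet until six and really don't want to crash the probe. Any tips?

My bet is uneven packing, since gritty powder easily leaves the rotor unbalanced. Don't retry it as it is. Empty it, grind the sample until it no longer feels gritty, and repack in three or four small portions, tamping each level. Leave room for the cap and clean every grain off the rim.

While it's out, use a magnifier to check for nicked fins, cracks and scuffs. The cap should sit flush and tight, so swap it if it turns easily. Retire the rotor if it's chipped or cracked. Wipe the outside with ethanol and check that the tacho mark is solid and sharp edged.

Spin to 5 kHz, then go up in 2 kHz steps, letting it settle within a few hertz each time. Stop at any rattle or rasp.

If it fails again, try a known good rotor. If that spins, change your cap, then the rotor body. If it also fails, check the gas pressures and ask the facility manager about grit in the stator or a dirty tacho fibre. A steady pitch with a jumping reading points to the tacho, while a wavering pitch means real instability.

Repacking should take about 20 minutes. If time runs short, a rock steady 6 to 7 kHz can still give useful 31P and 27Al spectra, with more sidebands.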